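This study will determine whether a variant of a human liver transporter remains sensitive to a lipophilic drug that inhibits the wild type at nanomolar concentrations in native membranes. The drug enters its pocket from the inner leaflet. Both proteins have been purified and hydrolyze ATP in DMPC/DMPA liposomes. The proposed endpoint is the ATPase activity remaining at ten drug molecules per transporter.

Residual activity arises from both drug delivery through the bilayer and binding at the pocket. DMPC/DMPA could therefore make both proteins look insensitive, perhaps raising the required dose thirtyfold. Because that estimate is thinly supported, we will titrate each protein from equimolar to 300-fold drug in both DMPC/DMPA and liver-like lipids, holding lipid-to-protein ratio and preincubation constant. Every series will be normalized to its own vehicle control. Sensitivity will be compared in lipids where low doses inhibit the wild type. Inhibition confined to high doses will be flagged as possible membrane disruption.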